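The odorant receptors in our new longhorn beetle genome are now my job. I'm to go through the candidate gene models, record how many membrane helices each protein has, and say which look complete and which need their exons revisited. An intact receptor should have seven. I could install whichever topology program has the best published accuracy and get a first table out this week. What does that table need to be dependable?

If the program drops helices, I'll waste days repairing good genes. Overall accuracy doesn't settle that risk. With human GPCRs, some generally strong predictors miscount about every second protein, though that is known for just one sequence set. Other tools swap ranks between labs. Insect odorant receptors aren't GPCRs, and their N-termini face the cytosol, so for me this is a reason to test.

My starting point will be curated annotation where it exists and otherwise CCTOP, which combines ten predictors with experimental evidence. To lend evidence, a homolog needs over 40% identity, coverage of over 80% of my query and all its own helices aligned. Many beetle receptors may have no such match. I'll mark reliability below about 85% as less certain, although that cutoff hasn't been validated family by family.

Before letting one program do the counting, I need to do the following.

1. I'll collect about 50 full-length insect odorant receptors with well-supported counts, spread across the large subfamilies. This deserves the most care. I want support from structures or convincing alignments to them, since another program's unchecked guess tells me little.

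2. I'll prepare references and candidates identically. Removing transit and signal peptides, and setting the new N-terminus as non-cytosolic after signal peptide removal, is workable but not shown to improve counts. I don't expect signal peptides here, so I'll inspect any call before cutting.

3. I'll run three or four predictors through my actual scripts and calculate the fraction of correct counts, overall and by subfamily.

4. A tool matching about 90% or more, with no weak subfamily, can count helices in the candidates. Otherwise I'll check settings, trimming and parsing on a few failures, and stay with CCTOP if errors persist.

This week's table will use CCTOP, and I'll inspect unusual counts against alignments and transcripts before editing any exon.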